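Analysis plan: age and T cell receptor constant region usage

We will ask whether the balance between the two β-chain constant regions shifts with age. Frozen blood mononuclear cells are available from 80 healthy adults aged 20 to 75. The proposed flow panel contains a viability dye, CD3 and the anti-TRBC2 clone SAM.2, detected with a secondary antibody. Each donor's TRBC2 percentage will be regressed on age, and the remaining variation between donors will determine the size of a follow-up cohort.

A measured TRBC2 percentage depends on the antibody as well as the donor. With indirect staining, SAM.2 can miss anywhere from a few to over a third of the cells that JX1.1 detects. Because this loss differs between people, it could distort the age slope and inflate our variance estimate. Laboratories report mixed results, so we will test our reagent before modeling.

1. We will add directly conjugated anti-TRBC1 (JOVI.1) and TCRγδ, confirming that JOVI.1 stays bright and is not bound by the secondary.
2. In several donors, we will gate live, single CD3+TCRγδ− lymphocytes. We will require two distinct clusters, about 1–2% double positives, at most about 3% double negatives, and TRBC2+ and TRBC1-negative percentages within a few points.
3. The regression outcome will be 100 × TRBC2+ cells / all αβ T cells. Normalizing to single positives would leave any undercount partly uncorrected.

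If no reagent passes, we will model the TRBC1-negative percentage, labeled as inferred. That substitute requires healthy, resting cells with two clean TRBC1 peaks.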